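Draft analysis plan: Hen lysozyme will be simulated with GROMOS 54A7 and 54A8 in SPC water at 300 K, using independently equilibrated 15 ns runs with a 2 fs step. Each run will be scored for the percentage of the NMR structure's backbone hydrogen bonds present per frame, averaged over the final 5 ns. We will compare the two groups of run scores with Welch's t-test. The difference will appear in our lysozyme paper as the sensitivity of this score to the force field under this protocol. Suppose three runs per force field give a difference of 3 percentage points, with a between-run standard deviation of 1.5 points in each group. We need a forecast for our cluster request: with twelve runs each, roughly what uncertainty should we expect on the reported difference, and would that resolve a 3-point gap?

Let's start with what counts as a replicate. Frames within a trajectory are correlated, but we reduce each independently equilibrated run to one score, so that correlation is already reflected in the scatter between runs. We can therefore expect the usual gain from adding runs.

Could something besides the force field separate our groups? They share the water model, temperature, time step and scoring window. The NMR structure has its own imperfections and experimental conditions, but we use the same list of hydrogen bonds for both, and we aren't claiming that either force field is more accurate. We might also worry that 15 ns misses slow structural changes. That would matter for an equilibrium claim, but we are reporting sensitivity under this protocol, which is exactly what these runs sample.

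So we can use the ordinary calculation. With twelve runs each, the standard error of the difference is 1.5 times the square root of 2/12, or 0.61 points. With similar variances, Welch's test has about 22 degrees of freedom and a multiplier of 2.07, giving a 95% interval of about plus or minus 1.3 points. A true 3-point gap would be 4.9 standard errors from zero, with power above 99% at that scatter.

Three runs per group give us only rough estimates, so the final difference need not remain 3, and the standard deviation may move too. We have useful margin, though. If we suppose it turns out to be 2 points, the interval widens to about plus or minus 1.7 and power is still roughly 94%.

We should request twelve runs per force field and forecast a standard error near 0.6 points, or a 95% uncertainty of about 1.3 points either way. The exact width is provisional, but we can be confident of resolving a true 3-point gap.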